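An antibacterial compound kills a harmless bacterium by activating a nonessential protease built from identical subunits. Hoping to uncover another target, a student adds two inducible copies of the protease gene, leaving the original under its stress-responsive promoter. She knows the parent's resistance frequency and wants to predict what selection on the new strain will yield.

**How many colonies should she expect?** She should budget for cells plated times the parent's frequency. Multiplying three frequencies fails because one assembly-defective missense variant can trap normal subunits in inactive complexes.

**How should she judge dosage?** She should compare both strains' protease levels during drug exposure, with and without inducer. A drug-induced original can swamp both additions.

**Would intermediate resistance establish another target?** No, because mutating a weakly expressed copy can produce it. Evidence for this pattern is limited, so she should sequence each copy and promoter separately.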